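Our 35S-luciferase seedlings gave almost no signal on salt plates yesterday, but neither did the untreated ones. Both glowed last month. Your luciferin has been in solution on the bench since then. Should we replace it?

Yes, replace it. Luciferin in solution deteriorates with light, air and warmth, so a month on the bench is the likeliest explanation. Since the untreated seedlings were dark too, yesterday's run says nothing about salt.

Dissolve D-luciferin potassium salt in sterile water at 100 mM (about 32 mg/ml) and freeze single-use aliquots in the dark at −20 °C, or −80 °C for longer storage. The free acid needs base to dissolve. On the day, dilute to 1 mM with 0.01% Triton X-100, spray evenly and leave the plates in darkness for 5 to 10 minutes, which also lets chlorophyll afterglow fade.

Try it on a few untreated seedlings first, with the old solution on a separate plate. If only the fresh batch gives a signal, you have your answer. If both stay dark, check the exposure, aperture and emission filter against last month's settings, ideally with another luciferase line. If that line glows, check your seedlings' identity and sow from the original seed stock in case of silencing.

Yesterday's plates can probably be resprayed if the seedlings are still healthy, but note the extra day on salt.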